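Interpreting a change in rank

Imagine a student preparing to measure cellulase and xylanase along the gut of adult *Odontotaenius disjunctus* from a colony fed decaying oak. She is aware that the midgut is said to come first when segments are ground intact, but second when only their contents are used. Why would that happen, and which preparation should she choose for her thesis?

The order changes because the midgut's advantage lies in its wall fraction, meaning the tissue and anything stuck to it. Setting that aside removes around 80% of midgut activity, with no similar drop in the hindgut. The two hindgut compartments together then have about double the midgut's activity. Their lead is clear for xylanase, while for cellulase it is less secure and emerges only when they are added.

Why so much stays with the wall is unresolved. The enzymes may work at the epithelium, away from wood enclosed by the peritrophic membrane. Alternatively, gentle collection may leave behind enzymes that do meet the wood. She should therefore measure both fractions and keep them distinct.

For each replicate, weigh two beetles and divide their guts into midgut, anterior hindgut and posterior hindgut. Cut each pair of segments open lengthwise in 100 µL of HEPES at pH 8.4, 7.2 and 6.8, respectively, including the midgut's peritrophic membrane. Gather the contents and reserve the walls for separate assay. Keep the wood particles, or about half the anterior hindgut's luminal activity will be lost.

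Sonicate the contents, centrifuge for 10 minutes at 20,000 × g and 4°C, and retain the supernatant. Give the pellet three 100 µL washes with protease inhibitor solution, extract it on ice for 10 minutes in 100 µL of CelLytic B, and centrifuge briefly.

Combine 30 µL of each extract with 200 µL of 2% microcrystalline cellulose or 0.025% corn xylan at the regional pH. Measure reducing sugars after 1 hour at 37°C. Total the two extracts per gram of beetle, then total the hindgut compartments.

Because actual digestion also depends on retention time, the thesis should describe these values as enzyme capacity. She should base the ranking on contents and present wall activity as a result of its own.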